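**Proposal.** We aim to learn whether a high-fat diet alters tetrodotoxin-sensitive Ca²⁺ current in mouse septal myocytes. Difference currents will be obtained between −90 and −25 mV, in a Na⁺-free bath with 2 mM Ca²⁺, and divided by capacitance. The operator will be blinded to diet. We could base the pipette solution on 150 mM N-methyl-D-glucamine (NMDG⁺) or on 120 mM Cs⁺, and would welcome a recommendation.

**Review.** The obvious concern is that the diet may enlarge the cells, but dividing by capacitance covers that.

More consequential is the choice of a component that serves only as a medium, yet far outweighs the substance measured. At that excess, incidental interactions can shape the result. A detergent included for solubility, CHAPS, probably lowers some proteins' melting points enough to spoil a storage test.

For Cs⁺, the incidental interaction is slight passage through Na⁺ channels. Its outward current stays in your tetrodotoxin difference and offsets the Ca²⁺ current, enough to conceal it altogether in apical cells. Both of your groups would read low, and a partial reduction by diet could pass for complete loss.

I recommend the NMDG⁺ option, since this cation cannot carry the opposing current. Include 4 mM Mg-ATP and 5 mM EGTA, and adjust to pH 7.3 with HCl. K⁺ and Na⁺ also permeate, so avoid KOH, NaOH and sodium ATP as well as CsOH. Give both diet groups identical solutions, and inspect each cell for outward difference current before averaging.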